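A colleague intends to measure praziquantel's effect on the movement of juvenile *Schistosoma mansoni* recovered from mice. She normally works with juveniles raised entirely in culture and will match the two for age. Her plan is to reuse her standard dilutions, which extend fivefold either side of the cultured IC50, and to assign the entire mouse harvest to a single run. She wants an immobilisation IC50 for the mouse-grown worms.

The top dose leaves too little room for a change in sensitivity. Cultured heartworm larvae, perhaps weakened by poor development, are over a hundred times more sensitive to moxidectin than host-reared ones. Schistosomes and praziquantel need their own comparison.

She should first follow a few age-matched worms from each source for six days, using vehicle and 1, 10, 100 and around 300 times the cultured IC50, wherever soluble. If half the mouse worms never stop, the IC50 is reported as exceeding the highest usable dose. Otherwise, she should centre the main run where half do.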